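A test at one setting measures partly how well that setting suits each candidate. Tablets made with the acid-resistant polymer HPMCAS-HF can release a drug well in standard simulated intestinal fluid, but poorly in slightly more acidic fluid. A crystalline formulation may be indifferent to the change, so the standard test flatters the polymer.

The error can also run the other way. Glial progenitors yield few dopamine neurons in a conversion medium used for fibroblasts, and many more in a simpler one, possibly because they need less chemical persuasion.

**Worked case**

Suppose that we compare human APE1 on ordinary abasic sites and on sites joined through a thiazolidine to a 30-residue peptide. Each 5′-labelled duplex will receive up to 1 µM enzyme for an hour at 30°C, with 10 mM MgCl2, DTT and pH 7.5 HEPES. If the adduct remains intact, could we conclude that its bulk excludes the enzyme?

The inference rests on dissimilar substrates meeting in just one environment, where a poor match to the conditions is indistinguishable from inability. This buffer flatters the ordinary site, as the standard fluid does the tablet. The adduct may be handicapped like the glia, and its size blamed unjustly.

Even a short peptide-thiazolidine survives micromolar APE1 in this buffer. Yet at pH 6.8 with 0.1 mM MgCl2 it is slowly incised, with saturation near 20 nM enzyme. The preference is unexplained, and whether it extends to longer peptides needs testing.

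Titrate APE1 to about 600 nM in both buffers, sampling for an hour or more beside enzyme-free controls. Use a 3′ label to look for cut DNA retaining the peptide. Declare resistance only if both buffers fail while ordinary sites are cut.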